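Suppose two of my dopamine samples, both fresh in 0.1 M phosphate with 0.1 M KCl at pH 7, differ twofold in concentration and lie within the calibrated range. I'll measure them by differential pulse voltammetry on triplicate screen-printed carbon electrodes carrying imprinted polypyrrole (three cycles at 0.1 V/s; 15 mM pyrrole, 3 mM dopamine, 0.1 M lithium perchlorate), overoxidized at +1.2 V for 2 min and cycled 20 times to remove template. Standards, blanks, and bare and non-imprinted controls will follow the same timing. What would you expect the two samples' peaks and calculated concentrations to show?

Let's follow what the electrode has been through. Perchlorate dopes the growing polypyrrole, and overoxidation then expels much of it, leaving a poorly conducting film with oxygen-containing groups that attract cationic dopamine. So we should ask whether we are now measuring bound dopamine rather than freely diffusing dopamine. We may well be, in part, and the film may shift or broaden the peak. But diffusion gives a current proportional to concentration, and so does binding well below saturation at a fixed contact time. To lose proportionality, we would need appreciable site filling or unequal accumulation times. Our samples lie within the calibrated range and share the standards' timing, so the calibration already includes the film's effect.

Next, the template is itself electroactive. During deposition, some dopamine can oxidize and leave polydopamine-like material, and some may survive the clearing cycles. A residual signal equal to the weaker sample's would turn a raw ratio of two into 1.5. After overoxidation and twenty cycles we expect far less than that, and the blanks will show what remains.

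Finally, consider the medium. Phosphate holds the pH steady, and chloride stabilizes a silver-based reference, while their ions compete with dopamine for the film equally in samples and standards. Neutral buffer does allow dopamine to oxidize in air, but fresh solutions measured within minutes should lose little.

We therefore expect two peaks at essentially the same potential, roughly +0.1 to +0.2 V depending on the reference. In the linear range, the stronger sample should give about twice the blank-corrected peak height, and the calculated concentrations should differ about twofold. A nonzero intercept or curvature in the calibration could move the raw peak ratio away from two, but reading both samples from that calibration should still recover the twofold difference.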